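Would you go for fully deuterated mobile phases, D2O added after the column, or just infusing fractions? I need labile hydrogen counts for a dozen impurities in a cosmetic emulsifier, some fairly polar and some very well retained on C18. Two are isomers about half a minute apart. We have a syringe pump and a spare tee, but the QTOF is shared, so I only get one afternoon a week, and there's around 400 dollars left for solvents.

I'd run the column with D2O and ordinary acetonitrile. Acetonitrile has no exchangeable hydrogens, so you get nearly complete exchange and keep the isomers separate without buying deuterated organic solvent. Your budget should cover 100 to 250 mL of D2O, depending on supplier. On a 2.1 mm column at 0.25 mL/min, a 30 minute gradient uses about 3 to 4 mL, plus priming. Ordinary 0.1% formic acid adds little hydrogen.

Work out the gradient in H2O/acetonitrile first, checking that the isomers resolve and the late impurities elute. On the day, prime from a small, capped bottle, equilibrate with ten column volumes, and run a known compound such as sucrose before duplicate samples. Use full scan, as retention may shift. Divide each mass shift by 1.0063, subtracting one for [M+D]+ and nothing for [M+Na]+. Sodium adducts are usually easiest for emulsifiers.

Post-column D2O is better if the separation needs methanol or isopropanol. However, even twice the column flow gives only about 65 to 85% deuterium, so you get dilution and an isotope envelope to fit. That is workable for two or three labile hydrogens but awkward for polyols.

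Keep infusion for anything that won't elute in acetonitrile. Collect those fractions during the week, dry them, and redissolve in CH3OD, which is cheaper than CD3OD and works just as well.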